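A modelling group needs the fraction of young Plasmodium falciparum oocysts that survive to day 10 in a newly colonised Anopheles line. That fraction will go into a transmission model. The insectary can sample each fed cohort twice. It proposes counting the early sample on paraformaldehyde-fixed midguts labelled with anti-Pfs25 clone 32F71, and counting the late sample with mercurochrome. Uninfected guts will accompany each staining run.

The usual estimate divides the late mean count by the early mean, which wrongly assumes that both stains find every parasite.

Let N be the true early mean, s the surviving fraction and d the early detection probability. The early count is E = dN. If mature oocysts are all seen, the late count is L = sN. Therefore L/E = s/d.

Paraformaldehyde apparently abolishes 32F71 recognition of ookinetes, and fixed oocysts cannot be assumed to stain. As d approaches zero, the ratio explodes, while partial detection could conceal real deaths. Uninfected guts have N = 0, so they reveal nothing about d.

We must therefore bring d towards one. First compare fixed and unfixed staining on a split, known infected batch. Then dissect at 56–62 hours and stain intact, unfixed guts with titrated FITC-32F71 in detergent-free PBS, starting with 30 minutes at room temperature. Wash, image promptly within containment and count round, green-rimmed basal bodies.

Calculate L/E per cohort, including zeros, with bootstrap intervals. A ratio clearly above one signals missed early parasites and should not enter the model.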